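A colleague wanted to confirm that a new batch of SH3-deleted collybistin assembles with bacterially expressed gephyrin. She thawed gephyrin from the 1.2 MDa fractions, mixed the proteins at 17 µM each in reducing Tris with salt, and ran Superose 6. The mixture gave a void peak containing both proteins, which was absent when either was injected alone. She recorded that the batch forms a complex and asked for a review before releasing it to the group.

Her reading is sound, and she can release the batch. This assay misleads when the gephyrin consists of isolated trimers and no lipid is present, because even SH3-deleted collybistin then fails to stay bound through the column. Her aliquot came from the 1.2 MDa fractions, which hold the higher oligomers that assemble in plain buffer. Simple mixing was therefore appropriate, and the single-protein injections show that the new peak depends on both partners. She needs neither added lipid nor a different gephyrin preparation to answer her question.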